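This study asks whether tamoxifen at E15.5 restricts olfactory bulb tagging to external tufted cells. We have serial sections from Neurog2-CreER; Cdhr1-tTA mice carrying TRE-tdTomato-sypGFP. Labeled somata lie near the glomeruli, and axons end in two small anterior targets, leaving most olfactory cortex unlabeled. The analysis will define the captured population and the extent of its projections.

Ordinarily, unlabeled cortex would be taken to exclude mitral cells. That inference fails with this reporter, which barely displays mitral axons even when the driver captures their cells. The restricted pattern may be real, but these sections alone cannot establish it.

Our primary test will repeat the E15.5 induction with ROSA26-TRE-mGFP, using identical drivers and dose. Both tracing lines will also be induced at E12.5, when mitral tagging is greatest. Only a line that shows mitral axons then may be used to argue for their absence at E15.5. Tau-mGFP-nLacZ nuclei will independently identify recombined cells at both times.

For each reporter, we will tabulate subtype density (cells per layer length) and composition (share of all labeled cells), bearing in mind that bright membrane GFP fibers may conceal tufted somata.

If both tracers show only the same two targets, and at least one passes the mitral control, we will report a restricted projection. Any additional projection will be accepted if it traces to labeled bulb neurons and cannot be explained by labeled cells within the target.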